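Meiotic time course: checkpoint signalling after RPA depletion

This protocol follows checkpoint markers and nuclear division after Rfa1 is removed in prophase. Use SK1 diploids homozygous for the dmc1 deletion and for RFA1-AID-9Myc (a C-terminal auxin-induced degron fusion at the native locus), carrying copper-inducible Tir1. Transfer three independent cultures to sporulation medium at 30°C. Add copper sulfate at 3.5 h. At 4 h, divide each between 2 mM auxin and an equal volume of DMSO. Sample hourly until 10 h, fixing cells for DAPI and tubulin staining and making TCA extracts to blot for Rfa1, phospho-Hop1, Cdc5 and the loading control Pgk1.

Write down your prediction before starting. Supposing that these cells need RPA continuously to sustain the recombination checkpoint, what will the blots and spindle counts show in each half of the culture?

The yeast auxin degron was developed in growing cells and relies on auxin uptake, Tir1 expression and active proteasomes. Starved meiotic cells could deplete more slowly, especially after only 30 minutes of induction. However, they retain copper-responsive expression and vigorous proteolysis, and 2 mM auxin helps offset poorer uptake in alkaline sporulation medium. I would expect a modest lag, which your Rfa1 blot will reveal.

RPA is also needed for replication, so early removal could itself prevent division. By 4 h, though, most SK1 cells have finished S phase and made breaks, so stragglers should only lower the final response.

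In DMSO, expect persistent Rfa1 and phospho-Hop1, little or no Cdc5, and single nuclei with almost no bipolar spindles through 10 h. With auxin, Rfa1 should fall within roughly one to two hours, with phospho-Hop1 declining alongside or shortly afterwards. Loss of Mek1 activity then frees Ndt80, so Cdc5 should rise at roughly 6 to 8 h, followed by meiosis I and II spindles in a substantial fraction of cells. Pgk1 should stay steady in both halves. Expect ragged or fragmented DAPI masses because cells divide with broken chromosomes, making spindles your cleaner measure of release.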